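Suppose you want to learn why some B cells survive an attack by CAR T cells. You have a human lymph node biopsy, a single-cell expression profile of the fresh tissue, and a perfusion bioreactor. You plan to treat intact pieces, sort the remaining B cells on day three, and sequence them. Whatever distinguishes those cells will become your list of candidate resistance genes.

That list depends on why the other cells disappeared. With the standard collagen sponges, lymphocytes wash out and viability declines, so you may simply find genes for staying put. Instead, embed the pieces in 0.5% agarose at 40 °C, let it set, and perfuse. Add the CAR T cells to the medium a day later. You might expect the pores to exclude them, yet a few arrive and measurably deplete B cells within two days. The evidence is still slim, so confirm depletion against untransduced T cells before you sequence.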